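The genetic driver moody-GAL4 is meant to let researchers alter genes in one sheet of glial cells covering the fruit fly brain. In early larvae, it also acts in many glia well below that sheet. A defect blamed on the covering may therefore originate in either group, or both.

Staining for CD115 has a comparable job, picking out macrophages among cells washed from a mouse's abdominal cavity. Apparent dendritic cells stain as well, exaggerating the total until a second protein, RELMα, is used to divide the ambiguous group. Each tool detects a molecular activity that more cell types possess than its conventional name suggests.

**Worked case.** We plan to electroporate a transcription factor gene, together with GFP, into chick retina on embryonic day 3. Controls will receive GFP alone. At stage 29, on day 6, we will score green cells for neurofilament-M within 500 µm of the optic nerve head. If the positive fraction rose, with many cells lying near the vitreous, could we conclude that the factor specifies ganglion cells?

Neurofilament-M corresponds to the driver and to CD115, as the sole molecular evidence of identity. The counterparts of the deep glia and dendritic cells are young neurons of other classes. They enlarge the positive fraction, so a factor that merely promotes differentiation could be mistaken for a ganglion cell determinant.

The result would support only an increase in neuronal precursors and young neurons of mixed type. Neurofilament-M and the RA4 antigen are passing features of every neuronal lineage here, and amacrine and horizontal precursors also move towards the vitreous. To test fate, score green cells that express Islet1 or Hu C/D and lack Prox1, keeping the same marker throughout. Prox1 removes horizontal cells, but leaves the first cholinergic amacrine cells, which are Islet1-positive and are emerging on day 6. Exclude these by staining for choline acetyltransferase, or confirm the increase with Brn3a.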